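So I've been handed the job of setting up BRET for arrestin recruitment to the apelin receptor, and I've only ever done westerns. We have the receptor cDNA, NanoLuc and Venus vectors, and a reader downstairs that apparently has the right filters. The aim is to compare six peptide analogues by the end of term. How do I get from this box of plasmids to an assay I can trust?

Fuse NanoLuc to the receptor's C terminus, removing the stop codon, and Venus to the N terminus of beta-arrestin 2, whose cDNA you'll need. Sequence both.

Transfect HEK293 cells with about 50 ng receptor per six-well dish well, testing 5, 10 and 20 times as much arrestin. Replate into white 96-well plates the next day. At 48 hours, add furimazine in HBSS with 0.1% BSA, read a baseline, add apelin-13 and follow for 30 minutes at 37°C. Divide 535 nm emission by 460 nm emission and subtract the vehicle ratio.

Trust it once apelin-13 gives reproducible curves and donor-only cells show no response. Then run all six analogues from 10 pM to 10 µM on three separate days, with apelin-13 on every plate. If the window stays small, co-express GRK2. Tail tags weaken G protein coupling in some receptors, so if you later use this fusion to assess bias, check its cAMP inhibition curve against untagged receptor at similar expression.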